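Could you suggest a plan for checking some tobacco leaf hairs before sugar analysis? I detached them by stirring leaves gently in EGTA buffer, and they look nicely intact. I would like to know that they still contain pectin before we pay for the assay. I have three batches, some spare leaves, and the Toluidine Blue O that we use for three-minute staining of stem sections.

Start with an hour in the dye, and do not reject a batch for looking pale after three minutes. In Arabidopsis, stirred trichomes should get about that hour, although bead-vortexed ones color within five minutes. Intact walls probably admit the dye slowly, which is easily mistaken for extraction by the chelator. That explanation is unproven, and tobacco needs its own timing.

Wash the hairs into phosphate-buffered saline. Using a cut tip, combine 20 µL of suspension with 20 µL of 0.02% aqueous dye. Keep aliquots dark for 5, 30, 60 and 120 minutes, mount in buffer, and tally pinkish purple, faint and clear hairs under bright field. Adopt one incubation at which the purple share has leveled off in all three batches.

Vortex a spare leaf with glass beads in your buffer to obtain hairs for a dye check, and test each batch with Ruthenium Red too. Suspect pectin loss only if that stain and prolonged Toluidine Blue O are both weak. Partial loss remains a question for your chemical assay.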